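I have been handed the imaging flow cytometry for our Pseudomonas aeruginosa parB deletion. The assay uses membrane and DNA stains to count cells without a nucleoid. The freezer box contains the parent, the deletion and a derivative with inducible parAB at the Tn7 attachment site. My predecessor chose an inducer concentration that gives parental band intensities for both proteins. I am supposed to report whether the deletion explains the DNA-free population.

My first thought was to run these three and expect the empty cells to vanish with induction. But matching bands cannot promise that. In this organism, a parB mutant with an integrated copy can look normal for both proteins and still missegregate and move poorly. Subtle imbalance or timing may be why. A failed rescue would leave my question unanswered.

I need a fourth strain with parB repaired in place. I will exchange the wild-type region into the plain deletion using a sacB vector, counterselect on sucrose, and confirm by PCR and sequencing that the deletion, duplication and vector are gone.

Then I will harvest all four in the same medium and growth phase, collect at least 5,000 focused single cells each, and inspect the DNA-negative images. Swimming and swarming get their own plates.

The Tn7 design might work, since the thin evidence concerns other constructs, and this comparison will tell me. My conclusion will rest on the repaired strain. Recovery assigns the defect to that region, and persistence sends me looking elsewhere.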